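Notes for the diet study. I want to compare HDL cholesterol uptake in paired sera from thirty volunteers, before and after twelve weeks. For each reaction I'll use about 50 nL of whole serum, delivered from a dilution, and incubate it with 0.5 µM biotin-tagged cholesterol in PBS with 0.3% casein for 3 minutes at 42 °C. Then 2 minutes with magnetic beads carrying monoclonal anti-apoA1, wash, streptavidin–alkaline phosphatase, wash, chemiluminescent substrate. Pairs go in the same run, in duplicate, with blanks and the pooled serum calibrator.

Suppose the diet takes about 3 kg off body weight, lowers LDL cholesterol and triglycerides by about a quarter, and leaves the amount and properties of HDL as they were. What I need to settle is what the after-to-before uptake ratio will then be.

Let's follow one probe molecule. It is poorly soluble, so it starts out largely associated with casein. For three minutes it moves among casein, albumin, HDL and the apoB lipoproteins, LDL and VLDL. After the diet there are fewer apoB particles to meet, so could more probe reach HDL?

If we assume a 100 µL reaction, we have 50 pmol of probe and 300 µg of casein, against roughly 0.2 µg of apoB lipoprotein from our 50 nL of serum. The diet removes about 0.05 µg of that. For a 10% rise in signal, those particles would need to have been holding over a third of all the probe. Lipoproteins bind sterol better than casein does, weight for weight, but with a thousandfold casein excess and only minutes to transfer, that share is unlikely. Even a tenth would shift our ratio by only about 3%.

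Next come two minutes with the beads. If our probe sits in HDL, it is captured through apoA1. If it sits in LDL or VLDL, it is almost always washed away, because these carry very little apoA1. Nonspecific carryover would need to supply a fifth of the signal to lower our ratio by 5%, which is implausible on washed, casein-blocked beads. Any probe lost from HDL during washing and detection is lost equally from both samples, since the HDL and timings are the same.

We should therefore expect an after-to-before ratio of about 1.0, within assay scatter. Unchanged HDL should give essentially unchanged uptake despite the lower weight, LDL and triglycerides.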